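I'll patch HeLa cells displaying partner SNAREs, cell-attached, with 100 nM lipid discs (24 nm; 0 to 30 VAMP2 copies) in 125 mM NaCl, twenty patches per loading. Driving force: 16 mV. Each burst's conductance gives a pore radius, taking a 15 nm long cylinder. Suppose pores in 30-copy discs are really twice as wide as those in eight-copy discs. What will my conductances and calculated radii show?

The 30-copy discs will give roughly four times the conductance, and their calculated radii will be about twice as large.

For a cylinder, G = σπr²/L, so at fixed length the radius follows the square root of conductance. Taking conductivity as roughly 1.4 S/m, an illustrative 0.5 nm radius gives about 73 pS, or 1.2 pA at 16 mV. A 1 nm radius gives about 290 pS, or 4.7 pA. Access resistance at the pore mouths trims the conductance ratio only to about 3.8 at these sizes.

Several small pores in one disc would inflate the calculated radius if I treated them as one. However, mimicking this increase would take four open together within a 24 nm disc, where the SNAREs share one small contact area. They would also have to flicker in unison to avoid showing stacked current steps. That is unlikely, and an occasional double opening would barely move the median across twenty patches. The single-pore calculation, applied to open-state conductance, should recover the twofold difference.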